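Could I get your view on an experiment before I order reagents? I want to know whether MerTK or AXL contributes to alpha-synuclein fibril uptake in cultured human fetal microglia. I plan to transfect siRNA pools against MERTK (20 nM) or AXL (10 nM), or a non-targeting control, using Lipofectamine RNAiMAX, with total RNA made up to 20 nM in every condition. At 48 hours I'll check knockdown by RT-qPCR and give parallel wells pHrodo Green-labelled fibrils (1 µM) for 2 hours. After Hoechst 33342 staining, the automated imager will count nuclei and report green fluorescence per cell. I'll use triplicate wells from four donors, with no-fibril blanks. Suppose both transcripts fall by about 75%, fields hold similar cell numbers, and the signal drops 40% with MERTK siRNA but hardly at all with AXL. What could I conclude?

I start from the fact that lipid transfection was worked out mostly on robust, dividing cell lines that tolerate the reagent and respond weakly to foreign RNA. Primary microglia are more sensitive, and MerTK can support survival, so I wonder whether the lower signal could come from dying cells. For that to explain it, roughly 40% of the counted cells would have to stop taking up fibrils while remaining attached, specifically in the MERTK wells. Similar cell numbers argue against death on that scale, and the readout is already per cell. General transfection stress or RNA sensing should be shared by the control and AXL wells, which receive the same total RNA. I think toxicity is an unlikely explanation.

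The method also assumes that protein follows transcript within 48 hours. That is plausible for these receptors, but a 75% fall in message can leave useful amounts at the surface. This would tend to understate MerTK's contribution, and it limits how firmly I can exclude AXL. The lower AXL siRNA dose doesn't trouble me, because the knockdown achieved is the same.

Then I consider pHrodo, which relies on cargo reaching an acidic compartment. MERTK knockdown would have to shift compartment pH or delay delivery substantially to mimic a 40% loss of uptake. Nothing here directly blocks acidification, and MerTK is an established engulfment receptor, so reduced internalisation is the more natural reading.

I would go ahead and order. With that result across the four donors, I would conclude that MerTK contributes to fibril uptake into acidic compartments in these microglia, with partial knockdown reducing it by about 40% over two hours. AXL shows no detectable contribution at this degree of knockdown, although a minor or redundant role remains possible. The 40% is the effect of the knockdown and need not be MerTK's full share of uptake.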